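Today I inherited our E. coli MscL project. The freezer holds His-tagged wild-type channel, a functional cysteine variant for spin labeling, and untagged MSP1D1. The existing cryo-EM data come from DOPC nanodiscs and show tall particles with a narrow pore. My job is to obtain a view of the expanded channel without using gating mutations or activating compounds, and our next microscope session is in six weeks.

These images arise from channels frozen in tiny lipid patches, each enclosed by a protein belt. Confined lipids need not behave like bulk bilayers, so my instinct to encourage flattening with thin DMPC would probably give me more closed channels. The better candidate is DSPC, despite its long chains, assembled far below its 55 °C transition. It may leave discs underfilled and under tension, though that is only a hypothesis.

I will solubilize DSPC in 20 mM cholate and 0.05% DDM, then mix channel, scaffold and lipid at 1:1:80 by moles. After 40 minutes on the bench, I will add detergent-adsorbing beads, leave them overnight at 4 °C, and purify on nickel resin. I will resist warming the mixture to improve yield, since that might weaken the effect.

The labeled variant goes first, because I want DEER to show a repeatable shift from the DOPC distances before imaging. Then I will collect generously and classify without symmetry, seeking squat side views and wider pores. I will call those particles expanded, since full opening requires a pore near 28 Å.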